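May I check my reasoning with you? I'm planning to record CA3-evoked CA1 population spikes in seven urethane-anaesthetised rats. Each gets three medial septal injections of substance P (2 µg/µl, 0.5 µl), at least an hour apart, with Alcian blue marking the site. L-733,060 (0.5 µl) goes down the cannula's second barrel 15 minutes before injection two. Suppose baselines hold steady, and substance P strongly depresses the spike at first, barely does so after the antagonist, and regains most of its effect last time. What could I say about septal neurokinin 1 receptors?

Let's ask what else could make the second response small. Neurokinin 1 receptors desensitise and internalise after substance P, and repeated injections can damage tissue. However, an hour allows considerable receptor recycling, and with comparable intervals, lingering desensitisation or accumulating damage should weaken the third response too. We instead see it mostly return on a steady baseline, which fits an antagonist clearing from the site.

Next we should consider the extra injection itself. Its fluid is unlikely to dilute away most of a substance P dose given 15 minutes later. A solvent effect or nonspecific drug action is possible, depending on the formulation and concentration, but it would have to nearly abolish the response, reversibly, without shifting baseline. Blockade of the antagonist's known target is much likelier. Vehicle and the much less active enantiomer, L-733,061, would tighten that point.

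Finally, could the drugs act elsewhere? Half a microlitre spreads roughly a millimetre, so we might include neighbouring lateral septum or diagonal band. Direct action in the hippocampus is unlikely if the blue marks are on target without ventricular leakage.

We can therefore reasonably conclude that substance P injected into the medial septal region depresses the CA3-evoked CA1 population spike largely through local neurokinin 1 receptors, with reversible block by L-733,060. That conclusion concerns applied substance P, leaving open when the endogenous peptide engages these receptors and which septal neurons carry the effect.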